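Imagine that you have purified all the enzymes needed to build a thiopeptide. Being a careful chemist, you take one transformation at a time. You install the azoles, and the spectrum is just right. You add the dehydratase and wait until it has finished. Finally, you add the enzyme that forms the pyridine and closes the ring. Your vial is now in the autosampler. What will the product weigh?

Most of you will give me the natural product's mass. But ask what would have stopped the dehydratase. In the complete mixture, ring closure seems to end its opportunity. You postponed ring closure, so you should count every remaining serine as a water loss, and keep an eye on threonines.

Take lactazole. Five serines are free once the azoles are in, and nature dehydrates four. Your schedule dehydrates all five, so the product is 18 daltons light, at m/z 692.20 for the doubly charged ion.

Now suppose you had added the last two enzymes at once. One normally dehydrated serine escapes, and the product is 18 daltons heavy. Did the azoles make it unreactive? They cannot have, since those same azoles were there when all five reacted. To get native lactazole, put everything in from the beginning.

So note when the macrocyclase arrives, weigh the linear intermediate, and plot the native 2+ ion with its neighbors 9.005 away. This picture of a race is an inference from one pathway, so with a new system, run all three schedules yourself.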